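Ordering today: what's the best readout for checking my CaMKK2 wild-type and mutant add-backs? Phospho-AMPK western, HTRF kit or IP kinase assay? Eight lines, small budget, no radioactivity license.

Order the phospho-AMPK Thr172 western, with total AMPK and CaMKK2 antibodies. Eight lines with and without stimulation fit on two small gels.

1. Serum-starve for 2 hours, then give 1 µM ionomycin or DMSO for 5 minutes in calcium-containing medium.
2. Rinse cold and lyse immediately with phosphatase inhibitors, since slow harvesting raises phospho-AMPK.
3. Load 20 µg, block in BSA and compare phospho/total ratios at matched CaMKK2 expression, using knockout plus vector as baseline. Before calling a mutant inactive, dilute stimulated wild-type lysate into knockout lysate to check you can detect under 10% of the signal, since weak residual activity can rescue some phenotypes.

LKB1 phosphorylates the same site, so keep glucose plentiful and score the ionomycin-induced increase. LKB1-deficient cells such as HeLa or A549 are cleanest. Add STO-609 to your order as a control (10 to 25 µM, one hour beforehand).

HTRF pays off for hundreds of samples. An IP assay with ADP-Glo is better if you later need intrinsic activity.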